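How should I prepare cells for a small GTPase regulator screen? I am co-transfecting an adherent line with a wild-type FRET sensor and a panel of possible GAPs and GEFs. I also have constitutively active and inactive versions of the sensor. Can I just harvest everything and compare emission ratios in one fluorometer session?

Split the panel. Trypsinizing can switch a sensor from nearly fully active to baseline, leaving GAPs nothing to turn off. Where that happens, read GAPs in attached cells and look for GEF-driven increases in trypsinized ones.

Overexpressed TC10 sensor behaves this way in HEK293T cells, but yours may differ. Measure its acceptor/donor ratio R both ways without added regulators, then compute (R − R_inactive)/(R_active − R_inactive) from identically handled mutants. A preparation scoring near one suits GAPs, and one scoring near zero suits GEFs. Trust negative GAP results only if a known GAP works.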